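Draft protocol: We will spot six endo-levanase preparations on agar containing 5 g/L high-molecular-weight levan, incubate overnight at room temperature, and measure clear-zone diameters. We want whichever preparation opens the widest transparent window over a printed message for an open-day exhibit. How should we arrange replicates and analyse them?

Comments: Scoring a downstream effect can hide activity, as when dividing reporter cells miss real α-synuclein seeds, possibly because aggregates grow too slowly. Here, partial digestion can cloud the agar, so an activity screen should accept turbid zones too and verify them by thin-layer chromatography of plugs.

That error requires reading "not clear" as "inactive". Your goal is transparency itself. An active preparation that only clouds the agar is still useless for the exhibit, so clear-zone diameter ranks them correctly.

1. Pour three plates to the exhibit's depth.
2. Spot 5 µL of every preparation on each, varying the positions.
3. Measure the clear diameters, entering zero where nothing clears.
4. Choose the preparation with the largest mean.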